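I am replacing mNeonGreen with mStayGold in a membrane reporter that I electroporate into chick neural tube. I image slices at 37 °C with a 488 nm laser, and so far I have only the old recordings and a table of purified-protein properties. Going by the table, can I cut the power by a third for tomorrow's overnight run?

Tissue fluorescence arises from molecules that fold, mature and persist, which your table does not capture. Even discounted table values can underestimate power twofold. In day-old zebrafish, membrane mStayGold only matches mNeonGreen, StayGold-E138D gives about half, and mBaoJin is also dimmer. Their benefit is slower bleaching.

Chick may differ, so keep your present power while you calibrate. Co-electroporate each matched construct with equally tagged mScarlet3, image at identical settings, and calculate background-subtracted green/red per embryo. Divide mStayGold's mean ratio by mNeonGreen's to get B. Below saturation, use your old power divided by B.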